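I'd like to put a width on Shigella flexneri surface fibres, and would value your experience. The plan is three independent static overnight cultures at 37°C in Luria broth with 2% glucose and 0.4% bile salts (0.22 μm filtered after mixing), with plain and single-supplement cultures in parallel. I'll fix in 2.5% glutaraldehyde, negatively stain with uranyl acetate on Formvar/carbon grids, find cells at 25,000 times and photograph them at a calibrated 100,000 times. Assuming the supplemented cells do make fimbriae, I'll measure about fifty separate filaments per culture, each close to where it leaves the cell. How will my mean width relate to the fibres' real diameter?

Negative staining measures the zone from which stain is excluded, whereas calibration establishes only the image scale. Errors at the filament's edges therefore do not cancel against the standard. Drying and flattening can broaden a fibre, while stain entering its grooves can narrow it. For compact fimbriae imaged near focus, these effects are roughly a nanometre, which matters for fine comparisons but not for a descriptive width.

Precipitate is another possibility. Glucose fermentation and uranyl acetate both lower the pH, which can bring bile acids out of solution after filtration, and the single-supplement cultures do not fully reproduce that combination. To shift the mean, however, deposits would have to pass repeatedly for separate, uniform filaments emerging from cells. They usually form clumps, grains or angular crystals, so this is unlikely. Brief water rinses before staining will reduce them.

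The mean should therefore approximate the real outer diameter, to within roughly 1–2 nm, with a type 1-like rod expected near 7 nm. Widths should be taken perpendicular to the axis with a consistent edge criterion, and reported as negative-stain widths for each culture. If distinct thin and thick classes appear, each needs its own mean.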